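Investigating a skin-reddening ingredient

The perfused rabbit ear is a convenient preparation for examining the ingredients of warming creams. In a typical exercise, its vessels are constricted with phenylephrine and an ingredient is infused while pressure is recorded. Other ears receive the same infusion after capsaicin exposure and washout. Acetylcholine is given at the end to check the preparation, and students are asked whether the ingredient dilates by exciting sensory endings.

Acetylcholine relaxation draws on nitric oxide (NO), prostanoids and endothelium-derived hyperpolarization, so its total can hold steady when one source fails. After capsaicin, released calcitonin gene-related peptide can leave almost no stimulated NO production by one hour, with prostanoids filling the gap. An NO-dependent ingredient would then look neural. This has been shown in male rat mesentery by only one group, so examine the ear directly.

Use spare ears, since high potassium excites nerves. Block prostanoids with 10 µM indomethacin, starting 15 minutes ahead, and disable hyperpolarization with 70 mM KCl in place of equimolar sodium. Both are necessary, because potassium alone leaves the compensation working. Apply 100 nM acetylcholine for a minute, before capsaicin and at the ingredient's scheduled time, with parallel vehicle ears. A diminished response despite normal relaxation to the NO donor SNAP (300 nM, two minutes) indicates endothelial impairment.

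A neural interpretation gains support if capsaicin still reduces the ingredient's effect at equal phenylephrine tone when both groups have indomethacin and at least 45 minutes of 100 µM nitro-L-arginine.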